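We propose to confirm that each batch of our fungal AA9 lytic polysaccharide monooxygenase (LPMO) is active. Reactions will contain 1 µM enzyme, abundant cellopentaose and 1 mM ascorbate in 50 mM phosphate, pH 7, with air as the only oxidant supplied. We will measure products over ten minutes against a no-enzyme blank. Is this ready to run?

The concentrated, unvaried buffer caught my eye, because ingredients in great excess can hinder the process they support. Strong phosphate, for instance, can make organic acids far more inhibitory to bacteria, possibly through ionic strength. With some LPMOs, it slows copper reduction about tenfold and hastens inactivation during peroxide-driven turnover.

To depress a reading, however, it needs re-reduction to limit turnover, or peroxide to wear the enzyme out. You add no peroxide, so its slow formation from air sets the pace. Ample ascorbate has time to reduce the copper, and abundant substrate protects the enzyme over this short run. Go ahead in phosphate as written, and pass batches whose product rises clearly above the blank.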